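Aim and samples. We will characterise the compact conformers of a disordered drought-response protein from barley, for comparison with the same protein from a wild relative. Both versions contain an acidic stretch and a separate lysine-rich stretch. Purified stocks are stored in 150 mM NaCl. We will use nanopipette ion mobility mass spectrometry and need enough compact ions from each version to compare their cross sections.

Planned analysis. We will exchange both stocks into 20 mM ammonium acetate without NaCl. Keeping the storage salt would screen the attraction between the charged stretches, producing extended, more highly charged ions despite any compaction by sodium adducts. Substituting concentrated ammonium acetate would also screen it. Because evidence across proteins is sparse, we will check the direction with aliquots in 100 mM ammonium acetate at identical settings. For each sample, we will sum the area-normalised cross section distributions of all charge states, weighted by intensity share, and compare compact fractions across replicates.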